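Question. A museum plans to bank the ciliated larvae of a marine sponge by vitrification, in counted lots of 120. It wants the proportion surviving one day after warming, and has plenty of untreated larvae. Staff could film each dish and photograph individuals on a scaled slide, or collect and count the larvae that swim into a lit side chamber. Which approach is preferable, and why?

Model answer. Both approaches infer the fate of the original animals from a later head count. Such an inference fails if the intervening step can create new heads, as happens when fragments retain the behaviour used to recognise life. A piece of sponge larva that still swam towards light would enter the chamber as a full survivor, and the museum would overestimate its holdings.

Vitrified coral larvae can apparently break into smaller bodies of normal appearance and movement, so that even an exact starting count gives inflated survival. Whether sponge larvae do so needs checking, and the chamber count would not reveal it unless the total passed 120.

Imaging is therefore preferable. Staff should count only larvae with normal form and directional movement, and measure an unbiased sample of about 100 against as many untreated larvae of the same age. Volumes should be estimated with a formula suited to this larva's shape. Fragmentation should show as an excess of small bodies. Without that excess, swimmers can reasonably be read as survivors. With it, the percentage is a maximum and should be accompanied by the median volume ratio.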